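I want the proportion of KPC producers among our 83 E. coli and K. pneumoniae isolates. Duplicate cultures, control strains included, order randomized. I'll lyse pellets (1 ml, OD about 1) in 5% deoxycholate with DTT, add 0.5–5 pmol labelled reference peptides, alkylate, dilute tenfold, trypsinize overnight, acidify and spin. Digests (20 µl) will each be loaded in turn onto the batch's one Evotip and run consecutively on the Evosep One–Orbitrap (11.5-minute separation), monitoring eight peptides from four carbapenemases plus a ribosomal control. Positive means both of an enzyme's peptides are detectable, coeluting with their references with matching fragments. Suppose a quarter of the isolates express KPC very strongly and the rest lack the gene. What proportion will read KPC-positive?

The instrument responds to KPC peptides entering it during a run, whichever isolate they came from. Coelution and matching fragments make an unrelated interference at both peptides very unlikely, but KPC left over from an earlier sample would pass both tests. So I need to ask whether a gene-negative isolate would really give an empty trace.

Ordinarily I would worry little about carryover on an Evosep, largely because each sample gets a disposable trap that is discarded along with whatever it retains. Here, though, the batch has one Evotip. Every digest passes through the same bed, which is only partially eluted in each run, and touches the same plastic. Over at least 166 loadings, it will also foul and perform progressively worse.

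Would the residue be enough? Roughly, a pellet contains 100–200 µg of protein and each load a few micrograms. If strongly expressed KPC makes up 1%, that is around a picomole, against a detection limit of perhaps 0.1 femtomole. Carryover of only about 0.01% could therefore be detectable. A reused, heavily loaded tip could plausibly return a percent or more, then tail over several runs, and the positivity rule has no abundance threshold to reject this.

Randomizing spreads the strong positives among the negatives. If each contaminates just the next run, the positive fraction of runs is one minus 0.75 squared, or about 44%. Persistence for three runs gives 68%, and for eight gives 92%. Requiring duplicates to agree would reduce this without curing it. Negative controls following positives would probably read positive too.

I therefore expect far more than 25% to read KPC-positive, probably a majority and possibly nearly everything after the first strong producer. I would use a fresh Evotip for every digest, run blanks after strong positives, and set a minimum ratio to the labelled reference above any remaining column carryover. The result should then be about a quarter, or 21 isolates.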